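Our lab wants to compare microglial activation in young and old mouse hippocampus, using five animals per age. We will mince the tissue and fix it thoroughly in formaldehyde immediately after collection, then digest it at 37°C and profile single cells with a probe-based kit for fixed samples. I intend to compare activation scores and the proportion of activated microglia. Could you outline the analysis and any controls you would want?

Your tissue is fixed before it meets the enzyme, and thoroughly fixed cells cannot transcribe. The warm digest therefore cannot add activation transcripts.

That concern belongs to live dissociation, where mouse hippocampal microglia can acquire an activated appearance during warm digestion. Even ice leaves heat shock transcription running in zebrafish larvae. With living cells I would ask for immediately homogenized tissue and consider labeling new RNA, but here there would be no synthesis to label.

Keep collection and fixation times consistent, and balance the ages across processing batches. Apply the kit's normal quality filters, remove doublets, and identify microglia by their identity markers. Define your activation gene set and threshold before looking at age. Then calculate a mean score and an activated fraction for each mouse, and compare the groups with five animals per age as your replicates. For individual genes, sum microglial counts within each animal before testing.

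Proceed with the 37°C digest, and interpret the activation transcripts as present at the time of fixation.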